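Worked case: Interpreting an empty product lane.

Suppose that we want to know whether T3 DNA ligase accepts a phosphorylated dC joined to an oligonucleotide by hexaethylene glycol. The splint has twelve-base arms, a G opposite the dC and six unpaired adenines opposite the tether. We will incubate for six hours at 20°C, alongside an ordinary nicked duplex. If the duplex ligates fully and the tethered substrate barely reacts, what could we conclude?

Begin with what the enzyme is being offered. One reacting end hangs on a link of limited length, and a separate segment sets the distance it must cross. If that segment is too long and resists bending, the ends will seldom meet, however capable the catalyst.

Here the link typically spans about 19 Å, while six stacked bases span about 29 Å. Adenines stack readily and probably keep the junction out of reach, whereas thymidines can loop aside. The nicked control has no such gap, so it shows only that the enzyme is active. We could not conclude that T3 ligase rejects tethered nucleotides, and doing so might discard a useful enzyme.

Unpaired bases opposite a tether must either fit its reach or get out of the way. With T4 ligase, two bases work best across this tether, and six thymidines give about forty times the product of six adenines. For T3 ligase the same preference is a suspicion that needs testing. Make splints with two and six thymidines, leaving the arms unchanged, and follow all three on a denaturing gel with T4 ligase in parallel. If the spacer is responsible, the thymidine splints should restore product. Judge T3 ligase on the two-thymidine splint.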